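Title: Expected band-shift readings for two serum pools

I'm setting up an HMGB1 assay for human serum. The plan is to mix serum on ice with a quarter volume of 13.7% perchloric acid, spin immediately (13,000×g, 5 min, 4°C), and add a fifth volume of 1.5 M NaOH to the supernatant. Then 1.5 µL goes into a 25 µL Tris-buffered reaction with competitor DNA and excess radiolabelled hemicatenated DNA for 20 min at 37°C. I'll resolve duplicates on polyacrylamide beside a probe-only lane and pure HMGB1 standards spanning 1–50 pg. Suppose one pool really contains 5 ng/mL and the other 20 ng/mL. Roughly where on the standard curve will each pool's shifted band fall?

Let's follow the volumes first. We dilute serum 1.25-fold with acid and then 1.2-fold with base, making 1.5-fold overall. Our 1.5 µL therefore represents 1 µL of serum, and each ng/mL becomes 1 pg per reaction.

Now, does HMGB1 survive the acid? Perchloric acid extraction is a classic way to recover HMG proteins from tissue, and it relies on their unusually charged sequences keeping them soluble while most proteins precipitate. Serum HMGB1 has that same sequence, and our final 2.7% is milder than the customary 5%. Its DNA-binding domains can refold on neutralisation. Serum does give a bulky pellet that could trap some, but we'd need to lose about half to move a band by a twofold standard step, which seems unlikely with this brief, cold treatment. A serum spike would put a number on recovery.

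Our standards are pure protein, so we also ask whether the extract changes the binding conditions. The supernatant contains roughly 0.28 M acid, and we add 0.30 moles of base per litre of it, so they nearly balance. After dilution into the reaction, we have roughly 14 mM sodium perchlorate and at most a few millimolar excess base for the Tris to absorb. Neither should disrupt such tight binding, and most interfering serum proteins have gone into the pellet.

We should therefore see the 5 ng/mL pool near the 5 pg standard and the 20 ng/mL pool near the 20 pg standard, perhaps slightly below each. With probe in excess, their shifted signals should differ about fourfold.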